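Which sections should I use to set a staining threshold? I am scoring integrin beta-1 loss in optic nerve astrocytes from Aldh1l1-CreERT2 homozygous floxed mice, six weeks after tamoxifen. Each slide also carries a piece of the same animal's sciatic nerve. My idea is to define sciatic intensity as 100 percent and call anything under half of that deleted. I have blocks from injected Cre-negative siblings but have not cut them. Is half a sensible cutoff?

Cut the Cre-negative blocks and use their optic nerves as your reference. Your sciatic standard could itself be recombined. Aldh1l1 is detectable in Schwann cells of the tongue, where this driver can diminish nerve staining for a floxed protein. If that also happens in sciatic nerve, your cutoff falls and you undercount deleted astrocytes. The two tissues need not start at equal intensity anyway.

Support for this is limited to one protein in tongue, so check your sciatic samples directly. Stain for Aldh1l1 with S100, and ideally score a Cre reporter in SOX10-positive cells. Draw nerve boundaries from neurofilament, never from the integrin channel, then compare background-corrected integrin in the glial area between genotypes. Each animal supplies one value.

Residual staining would not clear the nerve of suspicion. Vessels and perineurium keep their integrin, some Schwann cells may escape deletion, and existing protein takes time to disappear. Even if you see no decrease, verify induction in brain and run a recombination PCR on sciatic DNA before describing it as unrecombined.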